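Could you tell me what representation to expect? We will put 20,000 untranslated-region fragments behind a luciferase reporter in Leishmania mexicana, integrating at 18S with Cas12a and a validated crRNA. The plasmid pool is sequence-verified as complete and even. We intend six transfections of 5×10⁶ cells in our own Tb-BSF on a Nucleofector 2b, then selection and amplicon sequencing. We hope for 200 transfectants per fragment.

Most people would fear a skewed plasmid pool, but your sequencing rules that out. I would look instead at the narrowest point that the collection passes through. Whenever the number of successes falls near the number of different items, chance alone excludes many of them, however well they were mixed.

Your narrow point is electroporation. With cutting in Tb-BSF, 3×10⁷ cells give only about 15,000–20,000 transfectants, or roughly one per fragment. Expect to lose around 40% of the library, and to have most of the remainder represented by one or two founders. The missing fragments could easily be misread as harmful to the cells.

The high rates quoted for Cas12a, one per 70–100 cells, also require the Lonza Basic Parasite Nucleofector kit. Tb-BSF is about 20-fold poorer on an identical instrument and program. This comes from one laboratory and is unexplained, so adopt the kit's reagent, cuvette and volume together. Load 10⁸ cells with 10 µg each of linearized donor and crRNA template, in 120 µL altogether, and pulse once on X-001. Allow four cuvettes for your four million transfectants, and adjust that number after a limiting-dilution pilot.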